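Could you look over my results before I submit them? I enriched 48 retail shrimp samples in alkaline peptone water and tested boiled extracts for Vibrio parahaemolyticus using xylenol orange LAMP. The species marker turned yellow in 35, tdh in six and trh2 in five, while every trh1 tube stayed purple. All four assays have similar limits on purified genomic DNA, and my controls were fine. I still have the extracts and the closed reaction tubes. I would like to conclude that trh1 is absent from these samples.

Purple tubes arise in two ways: either nothing amplified, or amplification released too little acid to bring the pH below about 6.7. Shrimp extract can leave one primer set in the second state while its neighbours work well, and purified DNA will not reveal that.

Start by testing all 35 species-positive extracts for trh1 with qPCR or buffered LAMP. Include their tdh and trh2 negatives, since those assays also lack validation in shrimp. You can run the saved reactions on a gel in a separate room. A ladder would reveal hidden product, although a blank lane would not settle the question.

Next, seed target-free shrimp with replicate tenfold dilutions from 1 to 10,000 CFU per portion and process them normally. For each gene, compare the lowest inoculum detected by colour, by gel and by the independent assay. Evidence on how often large gaps occur is thin, so let your own series decide which targets need continued confirmation.

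If you must submit first, describe trh1 as "not detected by colour, unconfirmed".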